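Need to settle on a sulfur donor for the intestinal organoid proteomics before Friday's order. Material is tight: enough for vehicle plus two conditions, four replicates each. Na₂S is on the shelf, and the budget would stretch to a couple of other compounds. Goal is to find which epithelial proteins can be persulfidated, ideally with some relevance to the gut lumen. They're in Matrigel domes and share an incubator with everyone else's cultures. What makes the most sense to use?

I'd order sodium tetrasulfide (Na₂S₄) as your main treatment and GYY4137 as a candidate for the second. Polysulfide modifies reduced thiols directly, so it best reveals which proteins can be persulfidated. Na₂S represents microbial sulfide in the lumen, but it depends on oxidation, and a brief pulse may give almost no measurable increase. Results vary between labs and cell types, so pilot it before committing a third of your organoids.

1. Compare vehicle and all three donors on spare domes or an intestinal cell line, checking persulfidation and viability. Use Na₂S if it clearly raises the signal, otherwise GYY4137 or, failing that, a lower Na₂S₄ dose.
2. Release the organoids with cold recovery solution and wash well, since Matrigel consumes donor and contaminates the proteomics. Shear them gently to expose the apical surface.
3. Start with 100 µM Na₂S₄ for 15 to 30 minutes, 250 to 500 µM Na₂S for 30 minutes to four hours, and 1 mM GYY4137 for four hours. Use HEPES-buffered HBSS, or medium for long exposures, and match handling and total incubation time across conditions.
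4. Make stocks just before use in degassed water. Replace the Na₂S if it's yellow or wet.
5. Dose in a fume hood and incubate in capped tubes in a 37 °C block, which keeps H₂S away from everyone's cultures.
6. Wash quickly and lyse directly into your alkylating buffer. Save some input for normalization, and process each replicate's three conditions together.

Na₂S₂ or Na₂S₃ would be a fine substitute for Na₂S₄ if delivery is quicker. Cysteine trisulfide is worth considering if you care more about cysteine-derived sulfur species than free sulfide. GYY4137 models prolonged, low-level exposure and also needs separate incubation. Spend any remaining budget on fresh Na₂S and labeling reagent.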